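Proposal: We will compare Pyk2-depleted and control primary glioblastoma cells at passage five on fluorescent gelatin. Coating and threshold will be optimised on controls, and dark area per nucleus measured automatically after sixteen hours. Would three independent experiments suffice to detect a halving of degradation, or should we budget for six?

Review: The calculation assumes that a deposited layer stays where it was laid. Loosely held material moves under force, and its movement enters the data. Rinsing printed gene-delivery arrays can contaminate neighbouring spots, possibly by sweeping vector or cells across.

Here the cells could shift the gelatin, adding false degradation to one group. Six experiments would only estimate that bias more precisely.

Pyk2 knockdown can cause these cells to tear coatings that controls leave in place, probably by pulling harder, which may conceal or reverse an inhibition. Pilot both groups. Before thresholding, mark sharp gaps with bright, bunched edges blind, and exclude these tears and folds from background and degradation measurements. Report torn area and the fraction of cells excluded, then choose the replicate number from the variation in the corrected scores.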